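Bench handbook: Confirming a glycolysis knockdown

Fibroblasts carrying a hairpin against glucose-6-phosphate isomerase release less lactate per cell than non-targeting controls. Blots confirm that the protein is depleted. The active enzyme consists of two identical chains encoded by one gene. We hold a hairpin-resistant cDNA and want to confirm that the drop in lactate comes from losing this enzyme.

Use an ordinary single-cDNA rescue. A second construct is worth including when a subunit depends on a different protein that the cell may not supply in sufficient amounts. Here both chains are identical, so one cDNA provides everything needed for the dimer.

1. Prepare non-targeting and knockdown cells, each with either empty vector or resistant cDNA. These four groups separate rescue from the effects of overexpression.
2. Adjust expression to about the endogenous level, and confirm that most cells carry the construct. Cells without it would dilute any recovery.
3. Measure isomerase activity in lysates, since a band on a blot does not establish function.
4. Collect medium over the same interval in all groups and normalize lactate to cell number, because growth may differ.
5. Compare the rescued cells with both knockdown and control. A return to control supports specificity. If enzyme activity recovers but lactate stays low, suspect an off-target effect and repeat with an independent hairpin.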